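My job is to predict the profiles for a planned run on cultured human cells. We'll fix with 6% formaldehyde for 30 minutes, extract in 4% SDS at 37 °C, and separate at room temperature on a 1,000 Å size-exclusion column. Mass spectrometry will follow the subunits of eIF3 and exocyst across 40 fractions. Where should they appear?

The obvious worry is heat undoing the crosslinks, but nothing exceeds 37 °C before separation.

I'm more interested in the rough handling that comes before the readout, since anything insecurely attached can be lost there. Fish retinas processed for RNA staining can give low cone counts, probably because patches of cells come off. For SDS to mislead me similarly, fixation would have to leave my subunits unjoined. That is probably what happens to the small mitoribosomal subunit and Complex I, in or facing the mitochondrial matrix, which run largely as monomers after this treatment.

But my targets are eIF3 and exocyst, both known to survive these very conditions. Their crosslinking is already established. I'll predict that each complex's subunits will elute together, well ahead of their monomers, and run the usual separation in 0.2% SDS, heating to 95 °C only after collecting fractions.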